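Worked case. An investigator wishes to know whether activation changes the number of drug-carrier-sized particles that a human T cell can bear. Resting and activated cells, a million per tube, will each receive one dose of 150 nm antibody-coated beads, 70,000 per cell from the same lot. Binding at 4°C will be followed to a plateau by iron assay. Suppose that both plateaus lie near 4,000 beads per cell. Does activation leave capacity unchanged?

The two samples draw on identical, unreplenished supplies. Whenever the working fraction of a supply is smaller than either sample could take, both collect that fraction and stop. They then agree because they were given the same amount, however different their capacities.

In this case the working fraction is probably the minority of beads with enough well-oriented antibody. Equal numbers of cells would share equal numbers of these beads. Both readings would be low, and a real gain in the larger, activated cells could be missed. The result would not establish equal capacity.

A single incubation of T cells with these beads can level off at about half of the maximum, although roughly 95% of the beads remain free. Each population must therefore be loaded to its own limit. Incubate in 100 µL of cold PBS with BSA for 30 minutes, pellet at 300 × g for 10 minutes, discard the supernatant and add fresh beads. Assay twice-washed parallel samples after one to five rounds, correcting with antigen-negative cells treated alike. Three rounds often suffice, but activated cells may need more, so compare the populations only when neither gains from another round.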